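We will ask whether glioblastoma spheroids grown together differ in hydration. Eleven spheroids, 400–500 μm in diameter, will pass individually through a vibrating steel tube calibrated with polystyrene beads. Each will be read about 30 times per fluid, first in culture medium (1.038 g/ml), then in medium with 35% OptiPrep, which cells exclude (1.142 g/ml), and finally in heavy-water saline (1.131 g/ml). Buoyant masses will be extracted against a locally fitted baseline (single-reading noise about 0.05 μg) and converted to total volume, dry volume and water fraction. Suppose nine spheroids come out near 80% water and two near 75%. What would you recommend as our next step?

If I imagine these two spheroids turning out to be no drier than the rest, my first suspect is noise compounded across three weighings. A 450 μm spheroid occupies about 48 nl, of which roughly 10 nl is dry matter. The medium and heavy-water weighings then differ by about 0.9 μg, and moving from 80% to 75% water adds about 0.2 μg. Thirty readings reduce the error on that difference to about 0.013 μg, or roughly 0.3 percentage points, with total volume contributing little more. The gap is over ten times that. Drift surviving the local baseline fit would need to be several times the single-reading noise, so I can dismiss it too. Shared calibration errors would shift all eleven together.

What clean traces could hide is where the OptiPrep goes. Intact cells exclude it, but it can enter intercellular spaces and dead cells, whose water then goes uncounted. To turn 80% into 75% at constant dry volume, an extra fifth of the measured volume would have to become accessible. Packing differences alone shouldn't do that if the spaces equilibrate in every spheroid, since I would then be measuring cell water throughout. A necrotic core could, but it would have to span nearly 60% of the diameter. Some central death is plausible at this size, though that much in just two similarly sized spheroids from one culture seems less likely, and it would be easy to see.

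I would therefore treat the difference as real and move on to its biological basis. I would recover the spheroids individually, record their diameters, and compare the two low ones with the others by dead-cell staining and sectioning. If they lack large dead cores, lower cellular hydration is the best reading, and I would then ask whether it persists in culture and tracks growth or cell state. More passes would add little.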